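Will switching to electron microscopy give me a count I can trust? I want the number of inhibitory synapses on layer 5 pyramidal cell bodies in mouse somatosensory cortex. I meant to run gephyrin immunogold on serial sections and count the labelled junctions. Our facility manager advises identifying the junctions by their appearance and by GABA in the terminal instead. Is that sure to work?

Yes, it removes the loss that comes from requiring gephyrin. About a fifth to a third of inhibitory synapses on these somata have no detectable gephyrin, including some made by parvalbumin cells. Your original rule would reject them however sharp the images were. They probably contain little of the protein, although the label could be missing it.

Follow each terminal through the series. Accept it when it shows synaptic ultrastructure, meaning clustered vesicles, a cleft and membrane specializations facing the soma, with GABA label on at least two consecutive sections. Touching the cell is not enough, because a terminal may make its synapse on a neighbour. Fix your synapse list before looking at gephyrin, then record that label as a separate property.

Labs differ in how much they find missing, so measure the negative fraction in about three of your own mice per group, using nearby dendritic synapses to confirm that the staining worked. The method is laborious, but take your manager's advice and base the count on structure and GABA.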